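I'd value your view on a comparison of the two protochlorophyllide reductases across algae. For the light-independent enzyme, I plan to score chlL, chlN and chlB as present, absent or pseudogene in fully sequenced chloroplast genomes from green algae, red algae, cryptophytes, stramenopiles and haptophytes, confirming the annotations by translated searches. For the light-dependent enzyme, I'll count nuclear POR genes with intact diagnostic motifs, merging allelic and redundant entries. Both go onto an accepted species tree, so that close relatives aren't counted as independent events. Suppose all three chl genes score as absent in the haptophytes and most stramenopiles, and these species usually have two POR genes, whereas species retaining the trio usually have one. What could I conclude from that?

My first question is whether absence from the chloroplast means absence from the organism, since plastid genes can move to the nucleus. To overturn this pattern, though, all three genes would have to relocate, acquire expression and targeting signals, and still supply a working, oxygen-sensitive iron-sulfur enzyme in many of these species. The trio is characteristically plastid-encoded in eukaryotes that retain it, and outright loss is well established, so I consider relocation unlikely. Complete genomes and translated searches deal with missed annotations, and the nuclear data used for counting POR can easily be searched too.

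I'd next ask how many separate events the pattern represents. The species tree handles close relatives, but haptophytes and stramenopiles may share plastids or POR genes through transfer, which a host tree wouldn't show. That could reduce the number of independent origins, and a POR gene tree would help establish it. It wouldn't erase the observed distribution.

I would conclude that the haptophytes and most sampled stramenopiles have lost the light-independent enzyme, presumably leaving them reliant on light for this step of chlorophyll synthesis, and that this loss is associated with having a second POR gene. That is consistent with the extra copy compensating for the loss or permitting it, with the strength of support depending on how many independent transitions the tree shows. It doesn't establish causation or different functions for the two copies. For the order of events, I'd look to the exceptions, especially species retaining the trio alongside two POR genes.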